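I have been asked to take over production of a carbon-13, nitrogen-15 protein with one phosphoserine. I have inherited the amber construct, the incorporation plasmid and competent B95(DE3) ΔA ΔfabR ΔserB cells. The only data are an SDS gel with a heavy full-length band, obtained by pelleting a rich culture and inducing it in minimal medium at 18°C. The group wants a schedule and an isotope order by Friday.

What does that band actually tell me? B95 has no release factor 1, so a ribosome that misses phosphoserine can accept a near-cognate tRNA and carry on. I would see the same band even if 90% had the wrong residue, which is possible after dense, cool expression. A fluorescent reporter would fool me equally, and phosphatase inhibitors cannot protect a phosphate that was never there.

So I will drop the pelleting routine. I need dilute, warm cultures in complete medium, which will also feed these cells their serine.

I will start with about ten fresh cotransformant colonies in 25 mL of buffered, non-inducing medium rich in glucose, keeping ampicillin to 50 µg/mL and chloramphenicol to 14 µg/mL. After a night at 37°C, I want OD600 3–8. Then 1 mL goes into each 100 mL of Celtone complete, in 500 mL baffled flasks at 37°C and 200 rpm. At OD600 0.6–0.8, I add 1 mM IPTG.

My first round will be unlabelled, since fidelity is poorly documented across sites and I cannot say whether density or medium matters more. I will try 25, 30 and 37°C, harvesting some after several hours and some next morning. Purified samples go on Phos-tag next to unphosphorylated protein. My score is the shifted band's share of the two bands combined, with yield secondary. I expect to stay at 37°C unless solubility forces me down. If only real cold works, I will consider a host with RF1, provided I can remove truncations.

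For the order, litres equal milligrams of phosphoprotein wanted divided by the product of purified milligrams per litre, that score and downstream recovery. All of it must be complete labelled medium.

Finally, I will repeat Phos-tag on the labelled batch and get a mass spectrum, looking for serine at minus 80 Da (phosphate loss) or residues like glutamine (misreading). I should allow for 10–20% unmodified material and keep ion exchange in reserve.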